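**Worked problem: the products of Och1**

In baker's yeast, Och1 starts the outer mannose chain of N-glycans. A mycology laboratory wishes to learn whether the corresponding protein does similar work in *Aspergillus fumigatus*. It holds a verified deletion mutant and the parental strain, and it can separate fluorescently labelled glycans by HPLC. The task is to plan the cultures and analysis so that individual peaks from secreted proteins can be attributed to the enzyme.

Most people would begin with minimal medium because it contributes no foreign glycans. There, however, even the parent makes no detectable Och1-dependent glycans, and the chromatograms look alike. In Sabouraud broth, the parent makes additional species, some of them larger, which the mutant cannot make.

Culture both strains in each medium, taking three days at 37 °C as a starting point. Deal with background by sharing one broth batch and analysing a sterile portion. Add a complemented strain driven by the constitutive *gpdA* promoter. It makes the products even in minimal medium, which separates an idle pathway from an inactive enzyme.

Profile the whole secreted protein fraction with Man5GlcNAc2 to Man9GlcNAc2 as references. These cores dominate, mostly bearing one galactofuranose, so examine the additional peaks, including those eluting much later. Assign to Och1 the parental peaks that mutant and blank lack and complementation recovers. Establish their structures by mass spectrometry and mannosidase treatment.

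Evidence for the medium effect is limited to one strain background, so the paired cultures also check that it holds locally.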